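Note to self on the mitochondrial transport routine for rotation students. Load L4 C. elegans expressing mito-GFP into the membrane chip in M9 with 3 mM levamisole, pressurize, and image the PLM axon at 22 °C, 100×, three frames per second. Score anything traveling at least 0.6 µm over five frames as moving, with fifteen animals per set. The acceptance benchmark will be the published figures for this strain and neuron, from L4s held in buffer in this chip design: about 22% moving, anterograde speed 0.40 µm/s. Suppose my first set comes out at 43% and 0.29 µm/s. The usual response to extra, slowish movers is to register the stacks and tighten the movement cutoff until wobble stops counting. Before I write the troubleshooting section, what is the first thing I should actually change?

We start with the worm in the loading solution, where it is already taking up levamisole. This acetylcholine receptor agonist contracts muscle and also acts on some neurons, so we cannot assume it leaves axonal transport alone. Our benchmark animals were held in buffer, with the membrane doing the immobilizing. Before taking a single frame, we have therefore departed from the conditions behind 22% and 0.40 µm/s.

Next we pressurize. Too much compression could disturb transport, but we share the benchmark's chip design and larval stage, and injury would more naturally stop mitochondria than double the moving fraction. The same goes for light damage during imaging, and 22 °C is an ordinary temperature for these animals.

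Then the images become tracks, and wobble could turn into apparent movement. However, five frames span about 1.3 seconds, so covering 0.6 µm requires about 0.45 µm/s over that window. Slow drift and small jitter will not pass. A twitch could, but it would shift neighboring mitochondria together, and our animal is both drugged and clamped. A mean of 0.29 µm/s would suggest that our tracks include slower stretches or pauses. Since the cutoff is already near the benchmark speed, tightening it would discard real runs, lowering the moving fraction and raising the mean speed. We could land on the published numbers through selection alone and teach students that the preparation was sound.

Finally we pool the animals. Fifteen will give some scatter, but chance is a weak first explanation for a near doubling when we have a known difference in treatment. We have not shown that levamisole causes this particular shift, though I am confident it is the right variable to test first. Because drug could linger in the tubing or chip material, we should make that test with a chip and lines that have never held it.

So the first troubleshooting step is to omit levamisole and repeat the set in plain M9, immobilizing by membrane pressure alone and leaving the analysis unchanged. That should become the default loading method too.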